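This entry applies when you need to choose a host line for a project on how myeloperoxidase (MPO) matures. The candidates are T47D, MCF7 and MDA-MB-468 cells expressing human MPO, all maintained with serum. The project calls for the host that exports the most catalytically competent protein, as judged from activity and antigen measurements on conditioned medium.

A quick ranking may reject your best host. Hydrogen peroxide in the medium destroys MPO activity to a different degree in each line, despite the serum, while the antigen remains measurable.

1. Condition all candidates for 48 hours with catalase, replacing the supplemented medium daily. This is the decisive step, because lost activity never returns. Protection is established in T47D, and bench experience supports it in the other two hosts.
2. Use 0.5 µM initially. The requirement is not well defined, so increase it if specific activity falls far short of purified MPO's.
3. Add 50 nM catalase on collection to guard the sample during handling.
4. Bind MPO to plates coated with 2 µg/mL polyclonal anti-MPO and wash, since leftover catalase competes for assay peroxide. Develop with TMB for 30–45 minutes.
5. Quantify antigen in other wells, because users find that the activity reaction can destroy it.
6. Calibrate both assays with purified MPO to put the hosts on one scale. Divide activity by antigen, and select the host with the highest protected value.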